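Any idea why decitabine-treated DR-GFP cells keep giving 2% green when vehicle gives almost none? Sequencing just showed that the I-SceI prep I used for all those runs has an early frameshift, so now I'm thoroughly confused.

Most likely the green signal never depended on I-SceI. An early frameshift should kill the nuclease, which explains why vehicle gives almost nothing instead of the usual few percent. Those runs therefore can't tell you about repair of an I-SceI break, and decitabine is probably producing the signal in one of three ways:

1. Autofluorescence is my first bet. Decitabine makes cells larger and more granular, easily pushing 2% over a gate set on vehicle. Plot GFP against a neighbouring channel, such as 585/42, in your existing files. Autofluorescent cells form a dim diagonal smear, while real GFP sits off that diagonal. Regate on live singlets, using treated cells to set the background.
2. Decitabine may be reactivating silent GFP. DR-GFP stocks accumulate spontaneous recombinants, and repaired copies can be silenced by methylation, so demethylation reveals old events. An early vial or fresh subclone should help. Sorting out green cells won't remove the silent ones.
3. The drug may be inducing real recombination, because trapped DNMT1 damages replication forks. However, 2% at a single uncut locus would be a lot.

To separate these, treat parental cells and untransfected DR-GFP cells with vehicle or decitabine on your usual schedule. Green parental cells mean autofluorescence. If only the reporter line turns green, PCR the GFP cassette and digest with BcgI, whose site replaces the I-SceI site after gene conversion. A similar repaired fraction with and without drug favours reactivation, while an increase favours new recombination. At this frequency, digital PCR or amplicon sequencing is more dependable than a gel.

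Meanwhile, get a sequence-verified I-SceI plasmid from an independent stock, since your glycerol stock may carry the same mutation, and confirm that it gives a few percent green in untreated cells. Warn anyone else who used that prep, too.

Then repeat with vehicle and decitabine, each with and without I-SceI. If the 2% survives regating, treat the comparison as confounded, since that much background could hide real HR inhibition. Subtracting each treatment's own background gives only a rough estimate, because the signals may not be additive. Remeasure with a pre-cut, non-replicating HR reporter plasmid in parental cells, normalised to a transfection marker and to intact plasmid under each treatment. Plasmids lack native chromatin, so this is only supporting evidence for chromosomal repair.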